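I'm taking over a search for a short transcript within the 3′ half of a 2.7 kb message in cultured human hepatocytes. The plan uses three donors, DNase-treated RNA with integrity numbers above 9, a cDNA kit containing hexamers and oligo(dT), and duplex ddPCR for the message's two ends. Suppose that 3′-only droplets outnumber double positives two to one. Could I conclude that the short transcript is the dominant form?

My evidence for a new molecule would be a missing signal, observed after a copying step. But a region can be missing because it was never there or because it was never copied, and the detector can't tell me which.

With this kit, hexamers start partway along the message, and copies begun at the tail may stop early. Both can supply 3′-only cDNAs from full-length RNA. The error favours exactly what I am looking for, and it would recur in all three donors. Good integrity numbers don't help, since they describe the RNA before copying. I couldn't even conclude that the short form exists.

I'll instead copy about 500 ng in a tube with SuperScript IV and a lone gene-specific primer just downstream of the 3′ amplicon, which can maintain linkage over this distance. I'll partition that cDNA with under 20% of droplets positive.

Neither this nor one-step is immune to false fragmentation, and labs' experiences diverge for unknown reasons. So I'll run a full-length synthetic RNA and compare its Poisson-corrected intact fraction with electrophoresis. Then I'll knock down the long message through its unique region. The 3′-only count should stay level if it represents an independent transcript, and fall if it comes from unfinished copies.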